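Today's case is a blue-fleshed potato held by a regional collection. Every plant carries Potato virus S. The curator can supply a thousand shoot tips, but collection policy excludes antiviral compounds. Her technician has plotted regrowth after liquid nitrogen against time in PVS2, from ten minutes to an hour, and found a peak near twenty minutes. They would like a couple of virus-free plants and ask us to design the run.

A regrowth curve tells you how well you have preserved tissue, and well-preserved tissue can still hold virus. At the peak, you are probably saving infected cells right beside the meristem.

Which way should we move? Go shorter, and you get fewer plants, still infected. Go moderately longer, and you should expect infection again. You have to go far beyond this technician's graph, to where only about 3–5% of frozen tips make shoots. You must also still freeze them, as the solution alone will not cure them. Perhaps osmotic and chemical injury finish what freezing starts, but that has not been established.

At the bench, give 1 mm apical tips 24 hours in 0.3 M sucrose, followed by 16 hours in 0.7 M. Divide them among 120, 135 and 150 minutes of PVS2 at 22°C. We space the times closely because a quarter of an hour can take you over the cliff. Put the tips on foil and into liquid nitrogen for an hour. Thaw them in 1.2 M sucrose warmed to 40°C, and let them stand for 20 minutes at room temperature. After a night on 0.6 M sucrose, they go onto recovery medium and spend a week in the dark.

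Now count real shoots, ignoring tips that are merely alive, and adopt the time that leaves a few percent. Multiply the fraction regrowing by the fraction you expect to be clean, and call that y. You need ln(0.05)/ln(1−y) tips for a 95% chance of at least one cure. Guessing 4% and one third gives about 225, and our curator should use considerably more. Screen each plant by RT-qPCR after three months, then screen the negatives again after three months under glass.

Those tests matter, because these settings have only slender support. Were her policy different, I would choose four weeks of 100 mg/L ribavirin, then 60 minutes of PVS2 and freezing.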